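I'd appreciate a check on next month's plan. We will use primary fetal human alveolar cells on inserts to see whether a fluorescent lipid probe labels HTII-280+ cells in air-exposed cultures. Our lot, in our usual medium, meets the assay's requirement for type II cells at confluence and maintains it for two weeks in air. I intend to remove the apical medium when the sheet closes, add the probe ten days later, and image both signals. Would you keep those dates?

I would keep them. The deciding detail is that your lot already has enough type II cells at confluence and retains them through the period you need.

Timing becomes a concern when a fetal alveolar culture still has to build that population. HTII-280+ cells accumulate after the monolayer closes and become more plentiful under medium than in air, so a prompt lift probably leaves fewer. In that case I would prescribe 7–14 submerged days in supplemented medium. Your assay has no shortage to correct, and waiting would only add time.

Use the same lot and medium as usual. Confirm that each sheet is continuous, remove the apical medium, and feed from the lower chamber. Ten days later, apply the probe and stain for HTII-280 under conditions that preserve the lipid signal. Include an insert without probe for background and single-label controls for bleed-through. Then compare probe intensity in positive and negative cells, treating each insert as a replicate. Lift at confluence, as you proposed.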